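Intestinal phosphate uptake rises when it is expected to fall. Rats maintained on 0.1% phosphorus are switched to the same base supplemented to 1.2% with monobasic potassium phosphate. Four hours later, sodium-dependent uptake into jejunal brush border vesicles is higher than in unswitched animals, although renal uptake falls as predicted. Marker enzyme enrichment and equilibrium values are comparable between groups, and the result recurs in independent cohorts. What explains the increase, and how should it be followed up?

Suspect the diet's acidity first. Monobasic phosphate adds roughly 280 mmol of acid per kilogram here, so the rise cannot yet be credited to phosphate. Acidity is an unproven cause and results differ between labs, so test it directly. Your enrichment and equilibrium values argue against a preparation artefact.

Make a pH 7.2 diet, starting with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure every diet, including the base, in identical water slurries, and adjust the blend and controls until they agree. Check urine pH and blood bicarbonate, since equal food pH does not guarantee equal acid load.

Three other possibilities are worth separating:

- Luminal phosphate may recruit or stabilise apical NaPi-IIb in the depleted intestine, which downregulates more slowly than kidney. Blot brush border membranes and homogenate, and stain sections. More apical protein with an unchanged total suggests trafficking, while unchanged apical protein points to altered activity or another carrier, such as PiT-1 or PiT-2.
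- The switched rats may have eaten a different amount or at a different time. Train all animals to a daily feeding window, give controls fresh low-phosphate food simultaneously, and weigh intake. A parallel rise in sodium-dependent glucose uptake would suggest a general effect on transport.
- Potassium may contribute, since the supplement adds about 1.4% potassium and the blend nearly 2%. Include a low-phosphate control with matched cations as chlorides, which will not control for acidity.

Start with diet pH, plus glucose uptake and the blot on any remaining vesicles. Then run one meal-matched experiment with low phosphate, monobasic phosphate, the blend and the chloride control, using about six rats each and balancing sodium and potassium across the last three. A rise confined to the acidic diet implicates the formulation, whereas a rise with both phosphate diets but not chloride supports phosphate itself. Collect duodenum and jejunum separately at fixed distances from the pylorus, along with plasma for phosphate, potassium and PTH.

Follow with a time course at 2, 4 and 24 hours and seven days, expecting uptake eventually to fall on the blend. Initial rates across roughly 0.02 to 1 mM phosphate will distinguish capacity from affinity. If NaPi-IIb is unchanged, test a selective inhibitor before pursuing other carriers. Finally, confirm the effect with tracer absorption from ligated loops, because paracellular flux dominates at high luminal phosphate and vesicles do not measure it.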